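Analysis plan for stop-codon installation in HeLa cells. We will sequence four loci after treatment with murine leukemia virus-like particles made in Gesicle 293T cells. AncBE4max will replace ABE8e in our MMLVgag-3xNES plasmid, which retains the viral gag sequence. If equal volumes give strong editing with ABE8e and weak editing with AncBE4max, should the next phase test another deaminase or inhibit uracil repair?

Comparing editing at equal volumes confounds enzyme performance with supply, which native Gag coding sequence limits for this fusion. We will therefore blot parallel preparations for editor and p30 capsid protein before choosing. Low p30 will prompt production fixes. If editor per p30 is low, we will human-codon-optimize only the fusion's Gag, expecting roughly twice the editor content. Independent native and recoded preparations will be compared at nonsaturating doses across all loci. We will pursue deaminase or repair changes only if plasmid or mRNA delivery also edits poorly despite confirmed expression.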